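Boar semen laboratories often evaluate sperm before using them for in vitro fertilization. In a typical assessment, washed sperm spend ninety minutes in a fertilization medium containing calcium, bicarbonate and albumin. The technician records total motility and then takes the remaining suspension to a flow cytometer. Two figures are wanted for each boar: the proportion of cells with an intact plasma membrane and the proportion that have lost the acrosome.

Such samples should be stained for viability, fixed and dispersed, in that order. Capacitating media make swimming sperm agglutinate, so a single-cell gate on unfixed material favors dead cells and exaggerates acrosome loss. In horses, viability can read 20–30 points low. Boars require their own validation.

Incubations are at room temperature in the dark. One million sperm in 1 mL of Dulbecco's PBS receive 1 µL of fixable red viability dye for 30 minutes, followed by 145 µL of 16% paraformaldehyde. They are refrigerated and, within six hours, washed in calcium- and magnesium-free PBS containing 2 mg/mL BSA. The pellet spends 10 minutes in 200 µL of 1% Triton X-100, is washed, and is taken up in 133 µL of Accumax. After 10 minutes with FITC-PSA (about 37.5 µg/mL), another 200 µL of Accumax is added for acquisition.

Weak red fluorescence indicates an intact membrane, and weak green indicates a reacted acrosome. Membrane integrity should roughly equal or exceed total motility. A shortfall well beyond four points calls for microscopic inspection for clumps.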